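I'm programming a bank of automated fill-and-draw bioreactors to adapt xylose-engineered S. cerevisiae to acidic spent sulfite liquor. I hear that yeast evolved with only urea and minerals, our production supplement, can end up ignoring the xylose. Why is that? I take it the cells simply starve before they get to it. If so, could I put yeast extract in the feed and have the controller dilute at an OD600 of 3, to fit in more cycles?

The effect is real. Lines evolved on urea and minerals can become tolerant while remaining at low density, and even a quick starter can take the hexoses and acetate and leave almost all the xylose. Feeding it yeast extract afterwards does not cure it. Evolution with extract to high density gives some lines that use xylose even on the cheap supplement, with a longer lag.

Your explanation is the one I would bet on: if growth stops short of xylose, selection favours only surviving and starting early. But it is an inference. The successful recipe changes both nutrition and density at transfer, and density could be the more important of the two. Diluting at 3 might discard the very thing that makes it work.

The finding also comes from a particular strain background and liquor, so begin by checking yours.

1. Grow the parent in the strongest liquor it tolerates, with each supplement, and measure xylose at the point of transfer. If the cheap cultures finish it, and go on doing so as the liquor gets stronger, keep that feed.
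2. Otherwise, run several independent vessels with 10 g/L yeast extract, drawing down only at an OD600 of about 20 or more. Calibrate the probes against diluted samples at that density.
3. Ramp from 10–20% liquor toward 90%, stepping up once lag and yield level out. Include 20 g/L extra xylose below 30% liquor and 10 g/L from there to 50%.
4. Plate every vessel and compare isolates in 80% liquor with urea and minerals. Some will do badly without extract. Score final density as well as lag.
5. Measure the finalists' xylose consumption in liquor at production pH with the production supplement, since growth on clean xylose won't expose the failure.

For your extract-fed vessels, drop the trigger of 3 and set it to 20.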